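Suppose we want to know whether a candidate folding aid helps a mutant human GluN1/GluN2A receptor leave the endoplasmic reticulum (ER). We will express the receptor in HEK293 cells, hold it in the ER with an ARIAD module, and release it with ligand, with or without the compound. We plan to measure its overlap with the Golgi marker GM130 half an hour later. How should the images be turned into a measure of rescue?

The detail that matters is the GluN2A subunit. In HEK293 cells, GluN1/GluN2A reaches the surface within about an hour of release without detectably building up in the Golgi, so even complete rescue could leave overlap unchanged. Labs differ on this result, which makes a local check necessary.

Consider what each image counts. Let receptors leave the ER at rate J, with a fraction f entering the Golgi and staying for an average time τ. Assuming roughly steady flow,

Golgi content ≈ J × f × τ.

Overlap can report J only when f × τ is large enough. A bypass, a small fraction or a quick crossing could each explain the flat signal, and we need not choose among them, because for any route,

Surface content = total delivered − total removed.

Dividing by expression therefore gives net delivery per receptor made, which leads to this procedure.

1. Put ARIAD and extracellular mNeonGreen on GluN1-1a, and cotransfect it with untagged GluN2A at 1:2. About 24 hours later, release with 1 µM ligand.
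2. Follow wild-type surface staining and Golgi enrichment (mean intensity inside the GM130 mask divided by that outside) at 0, 15, 30 and 60 minutes. Include GluN1/GluN3A, which should become enriched. Troubleshoot release and staining if it stays flat or nothing surfaces. Overlap is usable only if your GluN2A receptor's enrichment rises.
3. Release mutant and wild type for 60 minutes with compound or vehicle. Include unreleased cells and released GluN1-1a alone, which should be essentially blank at the surface.
4. Fix for seven minutes in 4% paraformaldehyde. Stain unpermeabilized cells with anti-mNeonGreen and a spectrally distinct secondary, then refix.
5. Calculate (surface stain − background)/native mNeonGreen for at least 50 cells per condition across independent transfections. Normalize to released, vehicle-treated wild type and analyze the logarithms.

Add an antibody-uptake assay if reduced internalization could explain a gain. Judge rescue by whether the compound raises the mutant's 60-minute surface ratio.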